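Days of tRNA synthetase knockdown can cut global protein synthesis by about 70% while the usual blots look normal. This happens with glutaminyl-tRNA synthetase in U2OS cells: eIF2α Ser51 phosphorylation does not rise, and even the very short-lived protein REDD1 does not fall. Similarly deep depletion of leucyl-tRNA synthetase leaves synthesis intact, so neither these blots nor knockdown depth tells the two outcomes apart. If you use normal blots to argue that a knockdown phenotype is independent of translation, you risk overlooking a severe defect.

Why the blots miss it is unknown. Possibly too little uncharged tRNA accumulates to activate the eIF2α kinase GCN2, while REDD1 turnover adapts over days. Alternatively, lower label uptake could exaggerate the measured deficit.

1. Measure synthesis directly for each knockdown at the time your phenotype appears. Label with [³⁵S]methionine/cysteine for two hours in nutrient- and serum-replete medium, and count acid-precipitable label. Include non-targeting siRNA and a background control given 100 µM cycloheximide 30 minutes before labeling.

2. Normalize to cell number or protein, subtract the background, and compare with the non-targeting control.

3. If synthesis falls, test whether general translation inhibition of similar depth and duration reproduces your phenotype. One workable way is to titrate cycloheximide over the full knockdown period, replacing drug and medium daily, and confirm with lactimidomycin. As a starting point, 10 µM cycloheximide for three days cuts protein accumulation by roughly 85%, although accumulation only approximates synthesis rate.

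4. For a signaling phenotype, report both phosphorylated and total protein. Sustained cycloheximide lowers total S6 kinase and raises the fraction phosphorylated, whereas the glutaminyl enzyme's depletion lowers phosphorylation and leaves the total unchanged. A large synthesis defect therefore does not necessarily explain your phenotype.

The blots are known to fail for this one synthetase and cell line after three days of knockdown. They may also fail with other synthetases, cells or depletion times, so measure synthesis there too. If it is intact, skip the inhibitor comparison. If it falls, run the comparison before interpreting your phenotype, however normal the blots look.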